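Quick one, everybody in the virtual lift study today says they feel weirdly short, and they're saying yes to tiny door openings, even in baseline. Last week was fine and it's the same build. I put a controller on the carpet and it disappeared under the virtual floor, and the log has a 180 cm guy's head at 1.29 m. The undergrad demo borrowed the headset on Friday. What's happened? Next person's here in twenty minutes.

The headset's floor calibration has almost certainly been changed, probably at Friday's demo. A 180 cm man's eyes should be at about 1.68 m, so the virtual floor is roughly 40 cm too high. That buries the controller and makes doors look wider relative to eye height.

1. Photograph the current settings and log the controller's height on the carpet, so you have the offset.

2. Turn off any seated mode or height offset, then redo room setup in standing mode with the controller on the carpet. This takes about five minutes.

3. Restart the study. The controller should rest on the virtual floor, and logged headset height should match a tape measure within 2 or 3 cm. Check the start position and facing direction too.

4. If it's still wrong, look at the headset's home scene. If that floor is also wrong, clear the boundary data, reboot and recalibrate. If only your study is wrong, reset its saved height or recentring offset. Delay the next person if it still fails the tape check.

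Flag every session since Friday and plan to replace those participants, because correcting the logs won't undo what they saw. From now on, do the controller check before each session.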